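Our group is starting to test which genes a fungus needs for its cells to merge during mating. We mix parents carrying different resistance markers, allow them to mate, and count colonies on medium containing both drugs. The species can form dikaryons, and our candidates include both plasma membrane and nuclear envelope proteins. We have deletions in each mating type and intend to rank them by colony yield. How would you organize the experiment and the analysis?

Pair every colony count with a measure of fusion that requires no growth. Colony yield is fusion multiplied by the outgrowth of fusion products, so your ranking would mix two kinds of defect. Where nuclei normally join early, a product whose nuclei stay apart may hold both markers and still fail to grow. Being able to form dikaryons does not rule this out.

1. Find out when nuclei fuse in your strains. Give the parents different nuclear colors and inspect early products. Require both colors in one nucleus, since unisexual growth can also yield cells with a single nucleus.

2. Pilot a dilution series. If nuclei fuse early, include platings with three to four times more cells. As a guide, expect Cryptococcus deneoformans lacking the nuclear fusion gene KAR5 to give a quarter to a third of normal counts despite normal cell fusion. Evidence for the link to timing covers only two species and few backgrounds, so let your pilot decide.

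3. Cross wild type with wild type, mutant with wild type, and mutant with mutant on the same day. A normal partner may provide no rescue.

4. Divide double-resistant colonies by total colonies on nonselective medium, correcting for dilution. Relative recovery, R, is the mutant frequency over the wild-type frequency.

5. Make one parent fluorescent and examine about 100 pairs linked by conjugation tubes after 24 hours. Relative fusion, F, is the fraction with signal in both cells, divided by that fraction in wild type.

6. Classify the genes using both numbers. Low F identifies a cell fusion defect. Low R with normal F points to a later loss, and R/F roughly gives relative outgrowth if pairing is equally frequent.

For that second class, look for accumulated products with separate nuclei, and ideally watch whether they grow. Disagreement between the assays is only indirect evidence of arrest or death.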